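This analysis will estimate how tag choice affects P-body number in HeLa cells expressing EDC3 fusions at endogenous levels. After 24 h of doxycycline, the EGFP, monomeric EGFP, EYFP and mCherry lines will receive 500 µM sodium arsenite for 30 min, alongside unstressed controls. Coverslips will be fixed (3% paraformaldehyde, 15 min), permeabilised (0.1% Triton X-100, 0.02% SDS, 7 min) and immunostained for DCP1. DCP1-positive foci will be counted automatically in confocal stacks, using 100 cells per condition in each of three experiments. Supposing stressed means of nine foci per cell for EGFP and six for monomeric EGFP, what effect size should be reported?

The comparison depends on foci being preserved and detected equally in the two lines. Fixation and detergent can alter condensates and dim fluorescent proteins, but you are counting DCP1 immunostaining, so tag brightness does not set the count. EGFP and monomeric EGFP also differ essentially by one substitution at the dimer interface, and have nearly identical spectra and fixation chemistry. Any bleed-through or proportional loss of foci should therefore cancel in the ratio. Cancellation could fail if the monomeric line had smaller or more fragile bodies, but processing would have to remove an extra third of them to create the whole difference. That is unlikely after 15 minutes of crosslinking before detergent, and such fragility would itself be an effect of the tag. It is enough to describe the endpoint as detectable DCP1-positive foci.

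The lines could also differ in EDC3 abundance, which influences P-body assembly. With both fusions expressed at endogenous levels and given the same induction and stress, there is little reason to expect a mismatch large enough to explain a 50% increase. EGFP's weak dimerisation, on the other hand, is a credible cause, since it adds an interaction to a protein that already self-associates and is locally concentrated.

I would report that arsenite-stressed EGFP–EDC3 cells have three more DCP1-positive foci per cell than monomeric EGFP–EDC3 cells, nine versus six, which is a 1.5-fold or 50% increase with monomeric EGFP as the reference. Calculate the confidence interval from the three paired experiment means, as it cannot be derived from these two averages. Show the unstressed counts alongside. The 1.5-fold figure describes P-body number under stress, while any claim that the tag changes the response to arsenite would need a comparison of each line's increase over its own baseline.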